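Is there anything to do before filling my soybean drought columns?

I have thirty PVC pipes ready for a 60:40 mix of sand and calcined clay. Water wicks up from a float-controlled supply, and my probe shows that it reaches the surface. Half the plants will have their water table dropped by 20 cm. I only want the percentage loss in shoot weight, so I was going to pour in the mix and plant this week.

Your percentage could end up being calculated against controls that are themselves stunted. Soybean in bare PVC can make small shoots and shallow roots in this setup, even when well watered.

Slide polyethylene tubing into each rooting pipe before filling. Leave the lower end open so that the mix contacts the mesh over the wicking bed, and tap to settle it. People think of these sleeves as a way to pull roots out, but they matter for shoot measurements too. Do the border pipes as well, or they may cast too little shade.

I would also postpone planting until you have grown soybeans to maturity in that particular clay. Your probe cannot tell you whether the mix will cause dead leaf spots or kill plants early.

The sleeve advice rests on one soybean system, with no established cause or effect size. You can check it locally by comparing shoot weight and root depth in several sleeved and bare pipes. Either way, open a few controls at harvest to see how deeply they rooted.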